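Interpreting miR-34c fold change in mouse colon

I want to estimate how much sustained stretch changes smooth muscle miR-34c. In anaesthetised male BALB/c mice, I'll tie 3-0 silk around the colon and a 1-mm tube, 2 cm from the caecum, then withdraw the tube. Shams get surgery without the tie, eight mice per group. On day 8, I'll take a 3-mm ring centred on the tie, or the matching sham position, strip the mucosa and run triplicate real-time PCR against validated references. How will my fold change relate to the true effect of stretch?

The silk is meant to obstruct the colon, but it also compresses the wall beneath it and prevents that wall from expanding. Stretch develops upstream, where contents accumulate. A 3-mm ring centred on the tie therefore contains the constricted band and only about 1.5 mm on either side, with the downstream half undistended. At most, its upstream edge is stretched.

Silk also provokes a foreign-body reaction, and eight days of pressure can cause local ischaemia and fibrosis. These effects might be minor well upstream, but here they occupy much of the sample. Stripping the mucosa leaves the serosal inflammatory cells and fibroblasts in place, diluting smooth muscle RNA with their own. Shams have no silk, so this does not cancel, and validated references cannot correct for changed cell composition.

The fold change will mainly report the local response to ligation and will not reliably estimate the effect of stretch. Dilution would pull a true stretch response towards no change, while injury could shift miR-34c either way. Instead, sample visibly dilated colon roughly 5 to 15 mm upstream, clear of adhesions, and compare it with the matching sham position. Undistended downstream tissue and histology would help separate stretch from the wider effects of obstruction.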